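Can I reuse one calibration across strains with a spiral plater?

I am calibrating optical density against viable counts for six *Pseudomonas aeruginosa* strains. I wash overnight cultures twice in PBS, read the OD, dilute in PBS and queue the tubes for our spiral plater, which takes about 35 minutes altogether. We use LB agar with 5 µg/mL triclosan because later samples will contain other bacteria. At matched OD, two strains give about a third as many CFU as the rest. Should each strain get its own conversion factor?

**Best answer:** Change your liquid or your agar before fitting any factors. Around half an hour in PBS can leave *P. aeruginosa* alive yet much less able to form colonies on LB-triclosan, despite its intrinsic resistance. Losses of a quarter to three quarters are plausible and differ by strain, so your calibration may partly reflect handling.

Recovery also seems to depend on plating density. A spiral plater deliberately varies density across the agar, so the sparse outer turns could mislead you more than the crowded center.

1. Keep PBS and switch to Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. If you must retain triclosan, use LB broth for every wash, resuspension and dilution. In that case, blank the spectrophotometer with LB and keep the queue short and cool to limit growth.
2. Split a culture of each strain between PBS and LB handling, reproducing your actual wait and temperature. Plate both portions on plain LB and your chosen selective agar. Streaking straight from broth would miss the problem.
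3. Divide the selective count by the plain count for each liquid. Do this with three independent cultures and adopt a combination whose ratio is near one for every strain.
4. Calculate CFU/mL as colonies × dilution factor ÷ mL deposited in the counted sectors. Check that successive tenfold dilutions give about tenfold fewer colonies in matching sectors. If counts collapse, repeat on VBM.
5. Rebuild the OD calibration. Differences that remain can justify separate factors.
6. Before moving to mixed samples, plate uninoculated material to make sure the background is suppressed, and check recovery in that material.

The evidence comes from a single laboratory and the mechanism is unknown, so put saline through step 2 before treating it as a substitute.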